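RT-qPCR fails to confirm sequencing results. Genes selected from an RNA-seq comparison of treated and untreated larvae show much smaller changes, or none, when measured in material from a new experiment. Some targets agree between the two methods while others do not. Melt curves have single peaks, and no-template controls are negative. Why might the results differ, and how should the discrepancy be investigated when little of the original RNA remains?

The likeliest explanation is that the original effects were overestimated or differ between experiments. Both the samples and the method changed, so these need separating. In order of likelihood, consider the following.

1. Selection inflated the effects. Top hits tend to shrink on repetition, especially with low counts or few replicates. Inspect per-sample counts for outliers and batch effects, and favour consistent, well-expressed genes.
2. The biology differed. Larval stage, feeding or effective dose can alter some responses and spare others. Check stage markers and a known treatment-responsive gene, then match conditions more tightly.
3. The assays measure different things. Compare primer positions with read coverage for isoform or paralogue differences, and confirm 90 to 110% efficiency, which a single melt peak does not establish. Redesign where necessary.
4. The reference genes respond to treatment. This shifts all targets in the same direction. Choose two or three that are stable in the sequencing data.

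Do these checks using existing data and new material first. Then reverse transcribe equal amounts of each original RNA, for which 20 to 50 ng is often enough, and test two discordant genes, one concordant gene and the references. Leftover cDNA or libraries can substitute.

If the original samples reproduce the sequencing result, the measurement was sound, and a further independent, adequately replicated experiment should decide which effects are real. If they do not, investigate primers, read assignment and sample labels.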